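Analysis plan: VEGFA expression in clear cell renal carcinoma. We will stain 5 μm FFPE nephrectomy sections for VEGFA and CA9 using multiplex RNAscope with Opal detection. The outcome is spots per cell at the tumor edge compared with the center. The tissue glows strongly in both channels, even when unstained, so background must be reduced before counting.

Bleaching would ordinarily go into pretreatment, but there it impairs staining, probably through alkaline RNA damage, and would bias counts downward. We will therefore photobleach after hybridization and AMP1–3, before the first HRP reagent. Assembled amplification trees survive well enough for counting, and no dye is yet present. Slides will spend 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, followed by thorough rinsing. Because supporting evidence is qualitative, we will first compare PPIB and dapB on adjacent bleached and unbleached sections.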